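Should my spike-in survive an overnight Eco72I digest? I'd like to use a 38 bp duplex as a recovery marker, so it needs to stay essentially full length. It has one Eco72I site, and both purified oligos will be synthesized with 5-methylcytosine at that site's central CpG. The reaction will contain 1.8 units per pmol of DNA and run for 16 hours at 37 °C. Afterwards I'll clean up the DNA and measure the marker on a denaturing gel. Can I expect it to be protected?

Yes. A short duplex methylated on both strands of that CpG is almost completely resistant at your dose and time.

Protection becomes a problem when only one strand carries the methyl group. Under the same conditions, those duplexes are partly cut, regardless of which strand it is, while unmethylated ones are cut completely. That would matter if you paired a modified oligo with a plain complement, or relied on a methyltransferase reaction that might not finish. Both of your oligos get their methyl groups during synthesis, so the annealed marker is fully methylated. There's no reason to build hemimethylated controls or correct for their cleavage.

Just follow the ordinary procedure.

1. Mix the two oligos in equal molar amounts in annealing buffer. Heat them to 95 °C for a few minutes and let them cool slowly to room temperature.

2. Add a known amount of the annealed marker to each sample. Set aside an equal amount to serve as your input reference.

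3. Add Eco72I in its recommended buffer at the planned ratio. For 15 pmol of DNA, that is 27 units.

4. Include your usual unmethylated substrate in a separate tube to show that the enzyme is active, and incubate everything for 16 hours at 37 °C.

5. Stop the reactions and carry out your cleanup.

6. Denature the recovered DNA and run it beside the input reference on a 20% polyacrylamide gel with 8 M urea. Make sure that no sample fragment overlaps the marker.

7. Subtract background and divide the full-length marker signal in each sample by the reference signal, adjusting for any difference in the proportion loaded. That ratio is your recovery.

Almost complete resistance is enough for a routine recovery marker. Order the oligos as designed, and treat any substantial drop in the marker band as loss during handling.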